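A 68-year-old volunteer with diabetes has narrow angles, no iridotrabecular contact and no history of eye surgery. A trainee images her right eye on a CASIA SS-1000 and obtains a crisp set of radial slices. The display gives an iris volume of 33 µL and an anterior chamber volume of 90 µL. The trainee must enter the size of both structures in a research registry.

**Which number deserves less trust, and why?**

The iris volume does. Pigment hides the root, and the pupil margin blends with the lens, so automatic boundaries leave tissue out despite crisp images. Rescanning repeats the omission, and wide angles are affected too.

**What should happen before the values are entered?**

On every slice, first extend the root to the ciliary body junction, because omissions far from the axis cost most. Next include the full pupil margin and posterior pigment epithelium, reset the recess to its apex, and correct the anterior lens surface. After a second reader's review, calculate V ≈ (π/N) Σ(A × r) across all 2N halves of the N slices. Here A is outlined area and r is the distance from its centroid to the scan axis.

**Roughly what should the trainee expect?**

The iris should gain around 3-3.5 µL, reaching about 36-36.5 µL, although 33-41 µL is plausible for one eye. The chamber should lose around 1%, leaving about 89 µL. A smaller iris or a chamber change exceeding a few percent calls for another look at the tracing.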